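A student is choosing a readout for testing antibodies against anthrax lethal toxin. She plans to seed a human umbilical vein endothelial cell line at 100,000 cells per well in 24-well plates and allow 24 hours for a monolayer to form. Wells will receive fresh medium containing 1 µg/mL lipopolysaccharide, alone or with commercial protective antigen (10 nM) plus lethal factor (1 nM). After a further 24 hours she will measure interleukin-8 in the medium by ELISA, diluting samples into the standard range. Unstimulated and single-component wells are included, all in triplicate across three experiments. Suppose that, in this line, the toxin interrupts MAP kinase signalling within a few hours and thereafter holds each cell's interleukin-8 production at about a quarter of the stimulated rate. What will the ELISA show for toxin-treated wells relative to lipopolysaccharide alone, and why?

I first ask where lethal toxin assays come from. The standard one uses susceptible mouse macrophages and relies on their NLRP1b inflammasome, which turns cleavage by lethal factor into lysis within hours. Human endothelial cells lack that rapid death pathway. They do have toxin receptors and the MAP kinase kinases that lethal factor cleaves, which is what an interleukin-8 readout needs. They also respond to lipopolysaccharide, given the soluble CD14 in ordinary serum-containing medium.

Could lower interleukin-8 nevertheless just mean fewer living cells? Prolonged MAP kinase blockade can slow endothelial growth and cause some apoptosis. But for death alone to give a three- or fourfold drop in accumulated protein, most of the monolayer would have to die early. In an established monolayer over 24 hours, I would expect modest, mostly late losses, and reduced output per cell is already given. Even losing a fifth of the cells halfway through would lower the total by less than a tenth. A look at the monolayers at harvest would reveal any gross loss.

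Timing also matters, because the ELISA measures everything accumulated since the medium change, including secretion before the toxin acts. As a rough estimate, three hours at the full rate and 21 at a quarter give 8.25 out of 24, or 34%. Since lipopolysaccharide itself takes time to induce secretion, that early contribution may be smaller. It would erase the difference only if most secretion came before the block, which is unlikely with continuous stimulation.

I therefore expect toxin-treated wells to contain clearly less interleukin-8, roughly a quarter to 40% of the level with lipopolysaccharide alone, because interrupted MAP kinase signalling reduces each cell's production for most of the incubation. Either toxin component alone should leave the response essentially unchanged. That gives her a usable window in which neutralising antibodies should restore secretion.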